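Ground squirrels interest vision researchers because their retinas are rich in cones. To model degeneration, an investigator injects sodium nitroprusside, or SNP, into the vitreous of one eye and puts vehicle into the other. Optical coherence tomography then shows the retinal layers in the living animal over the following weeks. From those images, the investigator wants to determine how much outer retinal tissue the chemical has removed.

It is tempting to let the second eye stand for normal. However, a dose of SNP that damages one retina can also damage the retina on the other side. Suppose both start at 100 units, and they end at 60 and 75. Comparing them suggests a 20% loss when the treated eye really lost 40%. Had both ended at 60, you would see no difference at all.

So first, and above all, keep some animals entirely free of SNP. Assign them at random, balanced for age and season, and inject vehicle into both eyes. Make the treated group large enough to tolerate some nonresponders.

Second, scan every eye before you inject. Return on days 1, 3, 7, 14, and 21, but wait until day 14 to interpret thinning, because the layers are distorted at first.

Third, collect volumes and follow several registered locations. The lesions are patchy, so have a masked reader note their extent and the state of the outer bands along with thickness.

Fourth, express each eye's loss as one minus its later thickness divided by its original thickness. The effect of the drug is the average loss in SNP eyes less the average in control animals. Your independent unit is the squirrel.

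Fifth, put the fellow eyes through that same comparison, and say how many were injured.

What if the experiment is already over? Inspect the fellow eyes against whatever baselines or matched unexposed animals exist. With neither, report only the difference between eyes, and warn that it may underestimate the effect.

This concern rests on little evidence, without histological confirmation, and the mechanism is unknown. There is no standard correction factor, and you cannot assume that an uninjected eye would be spared. The fifth step is how you find out what happened in your own animals.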